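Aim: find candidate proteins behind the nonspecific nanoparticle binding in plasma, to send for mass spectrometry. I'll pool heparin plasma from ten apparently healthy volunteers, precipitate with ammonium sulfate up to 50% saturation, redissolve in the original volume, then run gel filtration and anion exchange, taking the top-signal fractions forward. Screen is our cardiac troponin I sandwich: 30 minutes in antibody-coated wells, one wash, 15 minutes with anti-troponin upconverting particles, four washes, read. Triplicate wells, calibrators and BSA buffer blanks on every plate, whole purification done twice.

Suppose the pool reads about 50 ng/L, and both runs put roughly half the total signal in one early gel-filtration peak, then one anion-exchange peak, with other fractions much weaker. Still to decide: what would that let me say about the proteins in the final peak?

I could say that the final peak contains proteins that reproducibly co-purify with a major part of the nonspecific binding activity. They are reasonable candidates to send for mass spectrometry, although being in the peak does not show that any one of them causes the binding.

Could I be following the donors' own troponin I? Healthy people typically have a few ng/L, so genuine troponin should account for roughly a tenth or less of a pool reading 50 ng/L. The peak carries about half the total signal, equivalent to roughly 25 ng/L in the starting plasma if recovery is reasonable. Purification can raise troponin's share of the protein, but it cannot increase its amount, and redissolving in the original volume does not concentrate it. To supply that peak, a single donor would need roughly 250 ng/L or more, for example as antibody-bound troponin, which would be unusual in a healthy volunteer. Ordinary endogenous troponin is too scarce to explain the result.

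Early elution on gel filtration suggests a large protein, complex or aggregate, with the size depending on the column's range. A single anion-exchange peak suggests that the activity belongs to one species or a group with similar charge. Agreement between runs shows that the separation is repeatable for this pool, though not how many donors contribute. Because plasma is washed out before the particles arrive, the responsible material must stay on the coated well and then bind the conjugate.

The peak will still be a mixture, and its most abundant protein need not be the active one. I will submit it from both runs alongside neighbouring low-signal fractions, and rank proteins by how closely their abundance follows the signal. The best candidates can then be tested by depleting them from plasma and adding purified protein to buffer.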